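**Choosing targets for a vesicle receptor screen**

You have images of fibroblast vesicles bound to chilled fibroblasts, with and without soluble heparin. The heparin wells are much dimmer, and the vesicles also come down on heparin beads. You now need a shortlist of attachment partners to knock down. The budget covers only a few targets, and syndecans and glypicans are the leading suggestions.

Such data arise when heparin interacts with vesicles and interferes with their attachment. It carries more sulfate than cellular heparan sulfate (HS), engages more proteins, and may clump vesicles. Native HS can meanwhile be an obstacle, whose removal from either surface lifts fibroblast binding roughly 2- to 2.5-fold. A list of HS proteoglycans could therefore miss the real partners. Settle the direction first.

1. **Make room for a gain.** Set the detector on a digested pilot and verify linearity from about 0.1 to 5 times control. Settings tuned to untreated wells may saturate and hide the answer.
2. **Digest the cells.** Start with heparinases I and III at 1.2 and 0.6 milliunits/mL for one hour at 37°C. Run mock and chondroitinase ABC wells in parallel.
3. **Verify removal.** Adjust doses until immunostaining confirms HS loss. A known HS-dependent ligand should lose most of its binding.
4. **Digest vesicles separately.** Use half the concentrations overnight at room temperature. Pass treated and mock samples through size exclusion, confirm HS loss by ELISA, check for unchanged size and brightness, and equalize counts.
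5. **Measure attachment.** Incubate chilled cells with about 5 × 10^10 vesicles/mL for one hour at 4°C. Wash, fix, and image.
6. **Quantify.** With a single threshold per experiment, divide integrated fluorescence by nuclei. Compute exp(mean(ln(treated/mock))) over independent paired experiments and t-test the log ratios against zero.
7. **Choose targets.** If binding falls, keep the proteoglycans. If it rises, screen immobilized matrix proteins, including collagen I and fibronectin, then remove candidates from cells individually. Collagenase with dispase may roughly halve binding but cannot single out a partner.

Support for the barrier comes from one fibroblast line, and results elsewhere are mixed, so complete this check on your own cells before ordering reagents. Uptake requires its own assay.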